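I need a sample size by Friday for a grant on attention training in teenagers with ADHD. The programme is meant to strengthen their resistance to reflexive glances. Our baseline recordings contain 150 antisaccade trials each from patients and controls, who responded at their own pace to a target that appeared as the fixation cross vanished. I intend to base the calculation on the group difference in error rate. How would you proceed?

Settle the endpoint first, because error rate confounds capture, lapses and pacing. Propose a pilot with a deadline, where the cross vanishes as the go signal 0–350 ms before the target. Keep guesses, gather thousands of trials each, and plot accuracy against target-to-saccade time. Base your sample size on when individual curves climb through 75%, and take lapses only from each group's plateau. Expect peak capture near 100 ms, although self-paced errors often arrive at 160–250 ms. Evidence across labs is mixed, so confirm the dip in that pilot.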